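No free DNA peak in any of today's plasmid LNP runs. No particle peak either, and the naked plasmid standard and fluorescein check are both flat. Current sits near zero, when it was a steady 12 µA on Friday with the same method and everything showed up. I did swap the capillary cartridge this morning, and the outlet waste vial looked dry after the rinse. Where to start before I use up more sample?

Start with the new cartridge. A dry waste vial and no current suggest the capillary never filled, most likely because it's badly seated, or else plugged or broken.

With the voltage off, reseat it, check both ends are intact and reach the liquid, and check vial positions, levels and caps. Pressure rinse with water into an empty vial and look for droplets. If pressure won't hold, suspect the seals. If it holds without flow, try a reverse rinse to clear the plug. Liquid in the cartridge or a snapped window means replacing the capillary.

Once it flows, condition it, fill with buffer and look for 12 µA, then run fluorescein and the plasmid standard before any LNPs. If it still fails, refit Friday's cartridge. If both fail, suspect the instrument's pressure supply.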